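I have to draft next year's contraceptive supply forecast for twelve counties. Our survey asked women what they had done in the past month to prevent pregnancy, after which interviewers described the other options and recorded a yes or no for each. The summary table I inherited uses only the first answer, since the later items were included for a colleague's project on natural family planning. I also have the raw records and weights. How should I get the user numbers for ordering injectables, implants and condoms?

Rebuild the table first, because those later items bear directly on your order. Asking by name can lift modern prevalence by a few points to over ten, and in some localities implant and injectable reports double. The reasons are untested, though a woman may not think of an old implant as something she did last month.

1. Confirm that everyone was asked about every unmentioned method for the same month, including women who had said no or already named one.

2. Fix the categories, counting withdrawal and periodic abstinence as traditional. Keep one version of each record with volunteered answers and another with all answers.

3. For both versions, compute weighted shares using only modern methods (M), only traditional methods (T), both (C) and neither.

4. Take ΔM + ΔC as the modern gain. Expect it to be larger than ΔT, the traditional gain when each woman is assigned her most effective method. Also report ΔT + ΔC, the traditional gain when all methods count. Even then, modern gains can be comparable.

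5. Verify that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate the versions to distinguish newly found users from women adding a method.

6. Break the gains down by product and county, since a single correction factor would hide wide variation. Where implants or injectables jump, compare interviewers and follow up for insertion or injection dates.

7. Multiply each product's prevalence by the county's population of women in the surveyed ages, under both versions. Count every method a woman uses, since an injectable user may also need condoms. Carry both scenarios into the forecast, remembering that existing implant users do not need a new device every year.

Prompted answers can overstate use, and experience elsewhere is mixed, so your counties may not show this pattern. Check both scenarios against dispensing records before ordering.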